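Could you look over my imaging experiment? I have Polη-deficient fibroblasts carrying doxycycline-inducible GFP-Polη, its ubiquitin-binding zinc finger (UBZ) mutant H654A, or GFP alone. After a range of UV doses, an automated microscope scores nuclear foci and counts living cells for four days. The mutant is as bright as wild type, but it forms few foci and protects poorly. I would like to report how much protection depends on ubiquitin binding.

A figure from these three lines could blame lost ubiquitin binding for harm done by the altered finger. UBZ point mutants can load poorly onto chromatin and protect much less than nuclear Polη with no UBZ at all. Equal brightness cannot reveal this, and neither can foci, since Polη mutated in its PCNA-binding box PIP2 lacks foci yet works.

Add lines expressing residues 1–511 with a C-terminal nuclear localization signal and, because that fragment loses PIP2, a full-length PIP2 mutant. Match induction, then immunoblot nuclease-released chromatin from all lines, with and without UV.

From your counts, find each dose leaving 37% survival and calculate rescue lost as (wild type − construct)/(wild type − GFP alone). If H654A is scarce on chromatin and protects less than the fragment, report the fragment's loss minus the PIP2 mutant's. Also compare fragment and full-length protein with every PIP box disabled, since PCNA binding can mask a UBZ contribution.

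Call the estimate approximate, because the fragment lacks other interaction sites too. The gap between designs may differ in an imaging assay, so measure it.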